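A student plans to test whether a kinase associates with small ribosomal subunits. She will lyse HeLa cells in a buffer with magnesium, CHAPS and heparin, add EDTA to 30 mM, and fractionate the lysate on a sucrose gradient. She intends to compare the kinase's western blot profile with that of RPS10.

**Would matching profiles show 40S association?**

No. Under these conditions RPS10 is undetectable in the 40S peak and runs with smaller complexes near the top.

**How should she find the subunits?**

She should keep every fraction, extract RNA and protein, and locate intact 18S and 28S rRNA in the treated gradient itself. A protein qualifies as a marker only if it follows its rRNA.

**Would kinase at the top exclude binding?**

No, because a true ribosomal protein moves there too. She should claim co-sedimentation only if the kinase tracks 18S rRNA.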